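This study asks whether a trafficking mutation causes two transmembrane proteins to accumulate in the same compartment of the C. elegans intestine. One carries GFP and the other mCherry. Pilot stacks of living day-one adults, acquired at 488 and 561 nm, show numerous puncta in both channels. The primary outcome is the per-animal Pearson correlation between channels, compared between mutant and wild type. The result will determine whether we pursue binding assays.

Correlating the pilot stacks directly could report colocalization that does not exist. Gut granules fluoresce in both channels, and a trafficking mutation may change their abundance.

**Preparation.** We will use heat-fixed animals, because brief heating nearly eliminates this autofluorescence while membrane-anchored tags generally survive. Worms rinsed in levamisole-free S medium will receive about 1 ml of 95°C water, followed by prompt cooling. A pilot spanning a few seconds to a minute will identify the shortest sufficient exposure.

**Validation.** Because the supporting evidence is sparse, each genotype will be imaged live and fixed, with and without tags, on one day at constant settings. For untagged intestines, we will require (fixed − background)/(live − background) to be well under one in each channel. Both reporters must retain their brightness and organization in granule-free areas. If either fails, we will not use its fixed images.

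**Analysis.** We will compare correlations from fixed intestines in matched optical sections. Heating rounds the lumen, so we will exclude the luminal border and assess any apical overlap in live animals.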